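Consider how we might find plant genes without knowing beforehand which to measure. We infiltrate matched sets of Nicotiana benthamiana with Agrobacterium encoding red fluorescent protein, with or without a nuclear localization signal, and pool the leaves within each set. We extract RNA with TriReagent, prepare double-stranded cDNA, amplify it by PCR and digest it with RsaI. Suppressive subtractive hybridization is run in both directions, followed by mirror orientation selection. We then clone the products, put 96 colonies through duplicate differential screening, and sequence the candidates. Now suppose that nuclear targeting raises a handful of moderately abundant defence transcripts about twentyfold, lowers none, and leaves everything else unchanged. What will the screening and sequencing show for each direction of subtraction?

With the nuclear-targeted sample as tester, shared sequences are largely removed, while fragments in twentyfold excess survive and amplify. Moderately abundant transcripts with so large a difference are ideal targets. We might wonder whether PCR bias or incomplete subtraction could hand us an unchanged transcript instead. Some will get through, but mirror orientation selection removes much of this sporadic background, and duplicate screening rejects clones that hybridize similarly with both probes. An occasional survivor, which we would discard on checking the original RNA, will not displace the strongly enriched targets.

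In the reverse direction, we have nothing to enrich, since no plant transcript is higher without the signal. PCR will still yield products and we can still obtain colonies, but these represent background.

We therefore expect the forward library to give many clearly differential colonies, whose sequences collapse into the same few defence genes, often as repeated clones or different RsaI fragments of one transcript. The reverse library should give essentially no reproducibly differential clones, and any that we sequence will be assorted unchanged transcripts.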